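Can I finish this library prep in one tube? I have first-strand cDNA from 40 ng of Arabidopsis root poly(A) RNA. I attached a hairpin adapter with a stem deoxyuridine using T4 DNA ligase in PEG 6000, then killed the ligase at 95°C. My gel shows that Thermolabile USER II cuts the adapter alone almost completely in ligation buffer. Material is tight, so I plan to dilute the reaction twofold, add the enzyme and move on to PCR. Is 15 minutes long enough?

**Best answer:** Column-purify before you digest. Your free-adapter gel does not represent a finished, heated ligation, where only about a tenth of the ligated product gets cut, even after twofold dilution. Uncut hairpins amplify poorly. Cleanup loses roughly a tenth, possibly more with trace material, but gives around eight times more opened template.

Use a silica column that retains short single strands and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL). Fifteen minutes at 37°C is then enough. Purify again before PCR.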